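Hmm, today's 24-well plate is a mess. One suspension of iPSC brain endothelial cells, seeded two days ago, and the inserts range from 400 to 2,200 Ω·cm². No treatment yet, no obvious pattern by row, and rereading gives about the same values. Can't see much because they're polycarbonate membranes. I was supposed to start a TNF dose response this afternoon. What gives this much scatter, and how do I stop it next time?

My best bet is small gaps in the monolayers from uneven seeding or attachment. A tiny bare patch pulls TEER down sharply, and repeatable readings make the electrode a less likely culprit. These are the causes I'd consider, likeliest first:

- The cells may have clumped or settled. Dissociate to single cells, pass them through a 40 µm strainer and remix every three or four inserts. Many protocols use about 1 million cells/cm², or 330,000 per 6.5 mm insert.
- Attachment may have been marginal if you seeded without ROCK inhibitor. Add 10 µM Y-27632 to the suspension, whether the cells are fresh or thawed, and remove it from both compartments at 24 hours. It helps them attach and spread into a continuous sheet.
- The coating may have been patchy. Cover each membrane with about 100 µL of collagen IV (400 µg/mL) and fibronectin (100 µg/mL) for at least four hours at 37°C, and keep the time between aspiration and seeding consistent.
- The first medium change may have damaged some monolayers. Use a pipette instead of vacuum, leave a little medium behind and keep tips off the membrane.

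To tell these apart, fix two low inserts and one high one, stain with DAPI and phalloidin, then cut out the membranes and mount them cells towards the coverslip. Fluorescence works on polycarbonate, and you'll have an answer in about two hours. Clumps with sparse areas suggest seeding, broad bare patches suggest coating or poor attachment, and a scrape indicates tip damage. If coverage is complete, stain for ZO-1 or occludin, since patches with poor junctions would point to a mixed differentiation. Cells plated without Y-27632 can stain normally and still read low.

I'd hold the TNF and reread tomorrow, as the low inserts may close up, although these cells often peak around now. If it must be today, use only inserts above a cutoff chosen beforehand, say 1,000 Ω·cm², and run fewer doses in triplicate. Balance starting TEER across groups, normalise each insert to its own baseline and include vehicle controls to capture the natural decline. If too few qualify, use the plate as a range finder and seed about a quarter more inserts than you need next time.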